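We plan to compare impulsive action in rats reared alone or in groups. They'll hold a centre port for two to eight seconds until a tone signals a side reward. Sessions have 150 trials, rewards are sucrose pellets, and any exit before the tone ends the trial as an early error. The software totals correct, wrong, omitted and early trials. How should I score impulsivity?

With any waiting task, I first ask whether a lapse must clear another hurdle to be recorded, since those that don't will vanish. Staining for the copper pump ATP7A has that weakness, as the protein must be concentrated in one place to be seen.

The behavioural version arises when errors register only at the reward port, so that a rat can pull out, reconsider and return uncounted. Your program registers the error at the exit itself. Whether the rat then turns back or carries on, it is already in your total.

Use the ordinary score. Divide each rat's early errors by the trials it started, and compare the rearing groups across hold lengths.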